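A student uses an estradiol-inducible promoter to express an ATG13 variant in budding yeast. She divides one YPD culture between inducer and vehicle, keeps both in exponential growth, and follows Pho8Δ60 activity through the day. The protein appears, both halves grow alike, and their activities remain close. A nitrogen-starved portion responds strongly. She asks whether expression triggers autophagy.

**Why might she miss real induction?**
Continued division dilutes activated enzyme, compressing the difference even at matching growth rates. Only the starved portion escapes this.

**What should she change?**
She should add 200 mM hydroxyurea to both halves, in triplicate, and compare activity per unit protein at zero, four and eight hours. Signal can then collect without TORC1 inhibition.

**What would be persuasive?**
Activity should climb only with inducer, with Sch9 still phosphorylated. These checks matter because the method has little validation across alleles. A rise with vehicle suggests hydroxyurea stress.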